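Skimming a stained rat spleen, I would have called every CD4-positive lymphocyte a T cell. Mouse B cells lack CD4, but most B cells in the rat's marginal zone carry it, so my count would be inflated. A label's exclusivity belongs to the species in which it was checked.

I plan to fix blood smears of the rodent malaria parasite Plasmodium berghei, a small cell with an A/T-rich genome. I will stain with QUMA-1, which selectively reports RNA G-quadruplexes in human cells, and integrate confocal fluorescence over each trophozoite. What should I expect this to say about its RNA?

Here too, one borrowed label defines the measurement, and anything else it marks will be added in. QUMA-1 is my CD4, and DNA could be my B cells. In fixed P. falciparum, much of the signal is nuclear and DNase-sensitive, and only some yields to RNase. The evidence is qualitative and concerns another species, so I suspect an overestimate without knowing its size.

I won't attribute whole-parasite brightness to RNA without digestions. Parallel permeabilised smears will get an hour at 37°C in DNase (about 0.12 U/µl), RNases A and T1, or buffer, followed by 1 µM QUMA-1 and DAPI to confirm DNA removal. Only signal that survives DNase and disappears with RNase will count as candidate RNA quadruplexes.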